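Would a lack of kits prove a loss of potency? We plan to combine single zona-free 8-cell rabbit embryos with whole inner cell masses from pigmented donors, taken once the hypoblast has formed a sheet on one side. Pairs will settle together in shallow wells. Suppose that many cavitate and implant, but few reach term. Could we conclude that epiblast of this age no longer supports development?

Best answer. Your test of one tissue depends on the host enclosing a fragment made of two, and nothing controls how that fragment lands. When an established epithelium ends up on the exposed side of such a fragment, it may never be covered. The probable reason is that one polarised layer cannot crawl over another, though this is unproven.

Your hypoblast is the equivalent of mouse primitive endoderm. In mouse aggregates, endoderm that faces away from the host occupies surface that should be trophectoderm. Those embryos cavitate and implant, yet are lost before birth, although equivalent ICMs turned the other way support development to term. If rabbits share this behaviour, which needs checking, you would be blaming epiblast age for a fault in assembly. So the conclusion would not follow.

Set the hypoblast against the blastomeres and leave the epiblast pointing outward. Use a live endoderm marker validated in rabbit, since pigmentation won't distinguish the faces and judging by shape is untested. Stick each pair together with phytohaemagglutinin, for which 300 µg/ml works in mice, then rinse and confirm that nothing has rolled. Make a pilot batch each way round and stain for CDX2. Interpret losses after transfer only once your hypoblast-first pairs show unbroken trophectoderm around all donor cells.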